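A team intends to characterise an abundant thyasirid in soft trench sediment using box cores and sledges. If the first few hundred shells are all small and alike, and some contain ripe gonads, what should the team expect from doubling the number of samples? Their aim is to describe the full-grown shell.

The expected catch at each size equals the number present multiplied by the chance of capture. For large trench thyasirids, that product can be near zero with these gears, possibly through deep burrowing or scarcity. Doubling it leaves it near zero, so expect more small shells whether or not a larger, differently shaped form exists. Ripeness cannot decide, because growth can continue.

Instead, examine any existing deep-digging, sediment-rich trawl samples, which on limited evidence can recover large shells. Without them, describe size and form as those of the material examined, leaving the full-grown shell unconfirmed.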